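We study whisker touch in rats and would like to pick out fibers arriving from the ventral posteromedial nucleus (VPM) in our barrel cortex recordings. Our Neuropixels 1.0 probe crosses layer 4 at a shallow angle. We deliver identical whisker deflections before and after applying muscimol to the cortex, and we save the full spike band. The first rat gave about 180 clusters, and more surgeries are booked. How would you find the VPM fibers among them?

Most people would start by searching for units whose rates ignore the muscimol. That search may come back empty even when fibers are plentiful, because silencing cortex can also cut thalamic axon firing by around 80%. Search for units that keep a modest rate where the surrounding cells have all but stopped.

That expectation comes from mouse visual cortex, and even there labs do not all agree, so you will need to test it in the rat.

Begin with lenient curation. Low amplitude, extra peaks, broad spread and an automatic multiunit tag are all compatible with an axon.

Next, build an all-channel average from up to 50,000 raw spikes per cluster, with the channel sampling delays corrected. View a few milliseconds with the scale saturating near 5 µV. You want a quick spike and then a slow second peak, longer than 1 ms and covering more than 10 channels. Quickness alone could equally mean an interneuron.

Then find the regions where muscimol nearly abolished cortical activity, and remove units whose shapes changed. For the rest, note the final rate and divide it by the baseline rate. Axons might keep about a fifth and local neurons about a fiftieth, but dose, area and brain state may shift this, and there is no established dividing line. Judge each candidate against adjacent cells in that recording.

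Accept a unit provisionally when waveform and surviving activity agree. If they disagree, give it no label, as it could be a local cell that received too little drug.

Finally, in the upcoming rats, inject tetrodotoxin into VPM after the cortical muscimol. The mouse recipe is 100 nL at 100 µM, so verify its coverage in the larger nucleus. True VPM fibers should fall silent. Run the probe along layer 4 if you can, since other angles may catch fewer fibers.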